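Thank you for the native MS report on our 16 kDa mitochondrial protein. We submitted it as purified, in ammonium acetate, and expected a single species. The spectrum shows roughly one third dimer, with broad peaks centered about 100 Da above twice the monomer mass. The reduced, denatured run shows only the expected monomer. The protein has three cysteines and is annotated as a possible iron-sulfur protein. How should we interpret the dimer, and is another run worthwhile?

My best guess is a disulfide-linked dimer formed during purification, with retained salt or solvent explaining the broad peaks and extra mass. Three cysteines leave at least one unpaired, and the reduced, denatured run would erase both disulfide and noncovalent dimers, so it cannot distinguish them. The data do not establish a cluster, since [2Fe-2S] would add about 176 Da and [4Fe-4S] about 352 Da, and adducts would push those higher.

Before paying for another run, block an aliquot with 20 mM N-ethylmaleimide and compare reducing and nonreducing SDS-PAGE. Blocking prevents new disulfides from forming in the sample buffer. There are three main possibilities:

- A disulfide dimer gives a 32 kDa band that disappears on reduction. Treat with 5 to 10 mM DTT and keep reductant in future preps.
- A metal-bridged dimer can form when a stray metal fills an empty cluster site. It usually runs as a monomer on the gel and may dissociate with 5 mM EDTA on gel filtration. Brief EDTA may leave the metal bound, so if the dimer persists, try 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature. One zinc adds about 63 Da and two add about 127 Da, which broad peaks could conceal. ICP-MS before and after would identify the metal and confirm its removal.
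- A noncovalent dimer also runs as a monomer on the gel but survives metal removal. It may be real or form during electrospray, so check it in solution by SEC-MALS.

Another run is worthwhile if you change the conditions. If the gel shows a dimer, request a denatured run without reductant, where each disulfide lowers the mass by 2 Da from twice the reduced monomer. Otherwise, repeat native MS on untreated and chelator-treated samples at about 2, 5 and 20 µM. Exchange twice into 200 mM ammonium acetate and ask for stronger desolvation. Also look at the native monomer in the existing spectrum, because a similar excess there points to adducts. Phosphate and sulfate each add about 98 Da.

The iron-sulfur annotation could still be right, since clusters are often lost in air. To test it, purify or reconstitute anaerobically, look for absorbance around 400 to 460 nm, and measure iron and sulfide before submitting that sample.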